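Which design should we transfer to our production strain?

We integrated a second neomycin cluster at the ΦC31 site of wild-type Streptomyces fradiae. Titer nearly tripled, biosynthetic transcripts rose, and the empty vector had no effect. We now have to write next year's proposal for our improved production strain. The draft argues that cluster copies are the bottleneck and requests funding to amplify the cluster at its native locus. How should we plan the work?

A proposal written now could credit copy number for a gain that came from location, which amplification at the native locus would not reproduce. Native clusters often lie in chromosome arms, while the main ΦC31 site is in the core. One relocated copy can perform as well as two copies, though it can also merely restore parental titer. Your empty vector tests only the backbone and site disruption.

The deciding strain carries its only cluster at the integration site.

1. Delete the native cluster and confirm that production stops. Where feasible, remove everything the construct carries, since leftover regulatory or resistance genes would become duplicated.
2. Integrate the construct into both the deletion strain and its parent. Clone it from that parent or sequence it to exclude differences.
3. Verify number and position, for example with pulsed-field Southern blots and junction sequencing. These vectors can also enter secondary sites.
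4. Ferment several independent clones of each type beside the parent and empty-vector control. Compare distributions rather than top performers.
5. Label the empty-vector titer E, the relocated titer R and the two-copy titer D. Relocation contributes R − E, and keeping the native copy adds D − R. If R matches E and D exceeds both, your dosage argument is supported. If R matches D, relocation suffices, although precursor supply might cap both. An intermediate R suggests that both contribute.
6. Follow biosynthetic, regulatory and resistance transcripts over time. Higher expression fits either cause, so it cannot replace this comparison.

Evidence for position effects in native producers is limited and results differ among labs, so treat location as an alternative to exclude, and check the production background separately. If you only wanted to use your better strain, the cause would matter little, but your proposal depends on it. For now, write that the integrated cluster raised titer, that the vector alone did not, and that copy number, context or both could be responsible.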